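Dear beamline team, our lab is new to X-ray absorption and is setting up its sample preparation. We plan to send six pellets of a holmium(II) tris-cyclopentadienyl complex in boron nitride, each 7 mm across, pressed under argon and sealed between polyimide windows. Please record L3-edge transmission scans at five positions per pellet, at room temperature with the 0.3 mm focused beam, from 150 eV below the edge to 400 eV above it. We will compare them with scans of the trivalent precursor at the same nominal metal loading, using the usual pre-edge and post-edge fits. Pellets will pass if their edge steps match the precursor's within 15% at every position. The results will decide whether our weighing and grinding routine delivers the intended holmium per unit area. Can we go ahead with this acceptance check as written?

My first question is whether holmium(II) and holmium(III) should give the same step per atom. Oxidation state can shift the edge by several eV and reshape the white line, but the step comes from the same four 2p₃/₂ electrons in both. Even accidental oxidation would leave the holmium count unchanged, so it wouldn't defeat this particular check.

Could the near-edge differences bias the fits? They occupy the first few tens of eV, leaving most of the 400 eV for the post-edge line. L3 lies near 8,070 eV, so the scan ends around 8,070 + 400 = 8,470 eV, well short of L2 near 8,920 eV. The ligands, boron nitride and polyimide add smooth backgrounds that the fits remove.

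Next I wonder about the small beam. Each spot samples (0.3/7)², or about 0.2%, of the pellet, so clumps and pinholes could make the steps scatter or fall. Those are the preparation faults you want to detect, however, and five positions on each of six pellets give them a reasonable chance to show. Beam damage might change the near-edge shape, but it should not remove metal from a sealed pellet.

I don't know your loading, but assuming a step of 0.5, the tolerance is 0.15 × 0.5 = 0.075 in absorbance. That would remain well above ordinary transmission noise with a step five times smaller, and I expect fitting differences of only a few percent.

Finally, the precursor is itself a prepared sample. If it goes through the same routine, a shared weighing error or transfer loss could cancel in the comparison. My one precaution is therefore to compare its step with that calculated from tabulated cross-sections and the intended loading, which needs no extra scans.

Yes, go ahead. I am confident that well-prepared pellets will match within 15% despite the different oxidation states.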